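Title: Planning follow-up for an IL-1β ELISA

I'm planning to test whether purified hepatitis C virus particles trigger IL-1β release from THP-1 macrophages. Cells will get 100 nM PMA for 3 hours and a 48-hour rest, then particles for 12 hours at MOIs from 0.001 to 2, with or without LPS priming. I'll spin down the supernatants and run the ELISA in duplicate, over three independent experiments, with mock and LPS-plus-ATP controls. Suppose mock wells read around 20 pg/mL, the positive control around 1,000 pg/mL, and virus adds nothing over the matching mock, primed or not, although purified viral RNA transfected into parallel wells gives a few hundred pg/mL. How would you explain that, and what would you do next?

Let's start with what the ELISA sees, which is IL-1β released into the medium. Strong release normally needs both precursor production and inflammasome activation. If the particles triggered neither, we'd expect virus wells to match their mocks while LPS plus ATP worked, exactly as you describe.

Could our short PMA pulse and long rest have left the cells unresponsive? Resting does lower the background precursor level, but LPS priming covers that. To hide a response, the protocol would have to disable the relevant machinery, yet we get about fiftyfold over mock with LPS plus ATP and roughly tenfold or more with viral RNA. A selective difference in particle uptake remains conceivable, but nothing here points to it, so I wouldn't change the differentiation.

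Could we be losing the signal afterwards? Secreted IL-1β accumulates over 12 hours and stays in the supernatant when we spin. Purified particles would have to mask nearly all of it, and also leave the primed baseline unchanged, which is implausible.

Now let's compare deliveries. At MOI 2, allowing roughly 100 to 1,000 genomes per infectious unit, we offer each cell hundreds to thousands of packaged genomes. A microgram of genomic RNA is about 200 billion copies, or roughly 200,000 per cell across a million cells, with a reagent to carry them inside. THP-1 cells support little or no productive HCV infection, so the viral input isn't amplified.

We'd conclude that these particles don't trigger detectable IL-1β release at these doses over 12 hours, most likely because too little RNA reaches the sensors. Next, we'd titrate transfected RNA down to particle-equivalent copy numbers, alongside reagent-only and unrelated-RNA controls, and measure cell-associated HCV RNA after both treatments. We'd then test the RNA response with MCC950 and a caspase-1 inhibitor, and blot for mature IL-1β.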